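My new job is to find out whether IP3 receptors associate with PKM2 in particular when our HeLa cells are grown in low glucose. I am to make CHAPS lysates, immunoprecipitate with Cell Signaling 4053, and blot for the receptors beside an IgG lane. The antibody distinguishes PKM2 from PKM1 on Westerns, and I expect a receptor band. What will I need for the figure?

A quick figure would credit PKM2 with a band that can appear without it. In HeLa CHAPS lysate, this antibody brings down PKM1 and IP3 receptors even when PKM2 is absent, and IgG misses that. I need antibody and IgG pulldowns from both wild-type and PKM2-knockout cells, with inputs and eluates probed for PKM2, PKM1 and the receptors. Receptor signal above IgG in the knockout would leave the isoform undecided. I will write "PKM2" only if the receptors vanish from that pulldown while staying in its input.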